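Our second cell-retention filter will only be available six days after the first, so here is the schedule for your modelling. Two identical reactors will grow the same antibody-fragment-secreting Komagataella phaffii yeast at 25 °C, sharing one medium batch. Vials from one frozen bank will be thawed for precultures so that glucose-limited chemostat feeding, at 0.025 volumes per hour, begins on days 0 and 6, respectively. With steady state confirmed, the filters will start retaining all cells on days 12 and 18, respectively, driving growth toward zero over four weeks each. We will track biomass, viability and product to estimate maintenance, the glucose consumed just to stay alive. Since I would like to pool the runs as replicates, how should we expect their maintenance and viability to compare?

The first reactor runs as a chemostat from day 0 to day 12, and the second from day 6 to day 18, so both get twelve days before retention. That matters because prolonged glucose limitation can select for better scavengers or for cells that secrete less product. At 0.025 per hour, 288 hours gives 7.2 volume changes and about ten generations in each vessel. Any adaptation has the same time to act, and separate thaws from one bank give both populations the same starting point.

Is that long enough to settle? After 7.2 volume changes, less than 0.1 percent of the original liquid remains, and steady state will be confirmed anyway. Both cultures should therefore enter retention with similar biomass and physiology. The shared medium will be six days older at each stage of the second run, but glucose and mineral salts are stable, and six days is a small increment for vitamins in a feed already expected to last about forty.

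I also wonder about maintenance itself, since this yeast lowers its requirement as growth approaches zero. A constant value borrowed from faster cultures would underestimate the biomass that the feed can support. However, maintenance is being estimated here, and both reactors will pass through the same declining growth rates. Dead cells will accumulate behind both filters, but the viability measurements allow glucose uptake to be expressed per living biomass. Neither effect separates one run from the other.

I expect, with good confidence, that maintenance and viability will agree within ordinary reactor and assay variation at equal times after retention begins, with maintenance falling similarly and viability probably staying high in both. The six-day offset shifts the calendar without changing either culture's history, so go ahead as scheduled and pool the two runs as replicates.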